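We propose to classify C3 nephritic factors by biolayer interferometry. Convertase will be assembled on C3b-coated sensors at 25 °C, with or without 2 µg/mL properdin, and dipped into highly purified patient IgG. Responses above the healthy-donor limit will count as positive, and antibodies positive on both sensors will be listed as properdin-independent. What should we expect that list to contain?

Carryover of the patients' own properdin is the obvious worry, but using highly purified IgG deals with it.

My concern is that a graded response becomes a yes or no, at one low dose of the protein being tested. Partial suppression then looks identical to no suppression. In ELISA, properdin at this dose leaves most properdin-inhibited antibodies above cutoff, although they stabilize convertase in serum only when it is blocked. Your sensors may differ, but I suspect that the list will mix these with truly independent antibodies.

Binding that survives added properdin is insufficient for that label. Please test each IgG for convertase stabilization in normal and properdin-depleted serum. Independent antibodies should work well in both, and inhibited ones weakly or not at all in normal serum, so compare magnitudes. Assign subtypes from those results. Support them with a sensor titration covering zero, 0.5–4 µg/mL properdin and above, calibrated on functionally typed IgG instead of borrowed ELISA values.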